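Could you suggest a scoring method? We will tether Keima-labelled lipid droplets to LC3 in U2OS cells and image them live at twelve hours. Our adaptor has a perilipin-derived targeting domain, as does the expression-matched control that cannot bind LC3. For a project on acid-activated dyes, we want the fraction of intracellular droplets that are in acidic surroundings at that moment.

Many would worry that the perilipin domain increases lipid storage, but your control carries it at the same level.

A subtler issue is that the treatment could alter the conditions that generate the signal, which misleads whenever that signal stands in for something else. An enzyme inhibitor such as indomethacin, for instance, can dim the NADPH fluorescence used to follow the reaction and so distort its apparent potency. Likewise, lysosomes forced to take up lipid probably acidify less well, and Keima can then undercount delivery.

That error requires you to translate "acidic" into "delivered", and acidity is itself what you want. A droplet in a lysosome that has failed to acidify belongs among your negatives, while an expelled droplet is outside the population you are counting.

Use ordinary thresholding. Segment on the summed channels, calculate background-corrected 560/440 ratios, and set the cutoff at the 99th percentile in neutralised cells. Apply it to both groups and report the acidified fractions with their distributions.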